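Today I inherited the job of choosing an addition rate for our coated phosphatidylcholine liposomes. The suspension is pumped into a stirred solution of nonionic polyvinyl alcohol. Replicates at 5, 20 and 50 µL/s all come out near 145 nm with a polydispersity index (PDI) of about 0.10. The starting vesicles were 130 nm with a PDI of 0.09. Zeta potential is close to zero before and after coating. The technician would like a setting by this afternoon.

Rejecting these runs on reflex because they were all slow would cost us a day for no good reason. Agreement among slow additions is misleading when charged liposomes enter an oppositely charged polymer. There, the early vesicles reverse their charge and probably stick to the later ones, so every slow rate can produce similar clusters and a near-instant injection has to be tried.

My polymer is uncharged, though, and the vesicles stay close to neutral throughout. The beaker never holds a positive population alongside a negative one. The measurements also look like ordinary coating, with about 15 nm of growth and almost no change in PDI.

I'll make the normal comparison, checking that differences between rates are within the scatter between replicates. If so, I'll report that rate has no detectable effect from 5 to 50 µL/s and give the technician 50 µL/s because it saves time. Dividing volume by rate, our 3 mL batch will take one minute. Routine size and PDI checks will continue as before.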